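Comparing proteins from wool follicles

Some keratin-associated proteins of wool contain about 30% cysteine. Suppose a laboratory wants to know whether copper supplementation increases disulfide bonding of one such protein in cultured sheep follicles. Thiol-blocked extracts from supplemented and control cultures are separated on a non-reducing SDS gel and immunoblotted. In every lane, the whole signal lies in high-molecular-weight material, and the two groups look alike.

These lanes cannot answer the question, because additional bonds leave an already linked subunit in the oligomer region. Partial reduction should separate the cases by freeing sparsely bonded subunits first. Treat matched aliquots with increasing β-mercaptoethanol, trying 0, 1, 4, 10 and 30%, with identical timing and heating. Such proteins can partly survive ordinary reducing buffer. Compare oligomer/(monomer + dimer + oligomer) at a dose that leaves the control with both monomer and oligomer, and confirm with independent cultures. A higher value shows greater resistance to reduction and suggests heavier crosslinking.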